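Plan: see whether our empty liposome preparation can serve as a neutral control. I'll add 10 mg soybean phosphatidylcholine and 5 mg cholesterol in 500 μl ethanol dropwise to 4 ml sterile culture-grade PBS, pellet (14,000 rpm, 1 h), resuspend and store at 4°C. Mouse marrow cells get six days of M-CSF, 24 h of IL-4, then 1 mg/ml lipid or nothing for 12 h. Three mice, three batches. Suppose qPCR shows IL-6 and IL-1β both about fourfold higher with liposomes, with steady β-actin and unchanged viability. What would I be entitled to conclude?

Steady β-actin and viability argue against a normalisation artefact or cell death. The untreated cells get no ethanol, so could solvent explain the difference? It starts at about 11%, but pelleting removes nearly all of it, leaving roughly 0.1% or less in culture, too little to plausibly induce both genes fourfold. The trigger could be the lipids, their oxidation products or trace endotoxin, but each would be part of the preparation I am testing.

Provided the rise holds across mice and batches, I can conclude that our empty liposomes are not a neutral control at 1 mg/ml for 12 h: they raise IL-6 and IL-1β mRNA in IL-4-treated macrophages.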